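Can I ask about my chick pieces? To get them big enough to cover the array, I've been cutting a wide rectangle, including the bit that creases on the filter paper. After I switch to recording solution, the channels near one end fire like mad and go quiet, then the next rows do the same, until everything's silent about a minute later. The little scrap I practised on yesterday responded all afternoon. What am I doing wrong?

You're most likely setting off spreading depression, a wave of depolarisation that crosses chick retina at a few millimetres a minute. Firing followed by silence, row by row, is its signature. The crease and the rectangle's corners are the likeliest triggers, and your scrap probably escaped because it had less damaged tissue.

For the next attempt:

1. Cut a smaller piece, about 2 to 3 mm across, with a fresh blade from an area that never creased. Round off every corner before transfer, since corners tend to start waves even in raised magnesium. Uncovered electrodes cost you less than a silent retina.
2. Dissect and mount in 5 to 10 mM magnesium, floating the piece into place and using the lightest hold-down that works.
3. Change to recording solution gradually, since a drop in magnesium or sudden warming can release a wave. Aim for 2 mM magnesium, about 3 mM potassium and 30 °C, and allow 30 minutes to settle.
4. Keep carbogenated solution flowing at 4 to 6 ml/min, because large pieces run short of oxygen more easily.

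Rounding alone may not be enough, so note where the wave begins. If it starts at a crease, corner or forceps mark, blame injury. If it starts at the inlet however you orient the piece, check the incoming solution's potassium, temperature and flow.

Give a silent piece 20 minutes before discarding it, as responses often return. If even small, flat, rounded pieces fail, try recording in 3 to 4 mM magnesium, accepting somewhat weaker synaptic responses.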